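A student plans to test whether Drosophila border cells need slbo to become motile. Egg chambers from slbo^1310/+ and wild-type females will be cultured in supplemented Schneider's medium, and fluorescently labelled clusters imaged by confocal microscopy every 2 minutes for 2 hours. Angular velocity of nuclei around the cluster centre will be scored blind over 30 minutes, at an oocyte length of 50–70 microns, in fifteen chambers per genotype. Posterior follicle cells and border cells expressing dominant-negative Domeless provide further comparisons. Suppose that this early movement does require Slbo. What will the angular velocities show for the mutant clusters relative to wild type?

The first thing I would check is what the mutant chromosome does in these flies. The slbo^1310 allele is a P-element insertion that reduces expression, and it is essentially recessive. Your slbo^1310/+ females retain a normal copy, and such heterozygotes are fertile, with border cells that migrate. To see a clear defect, early rotation would have to be much more sensitive to Slbo dosage than migration itself. That is possible, but it does not follow from Slbo being required, and a reduction of at most roughly half is unlikely to be enough.

The label could also do more than mark the cells. A reporter driven by slbo regulatory sequences may change brightness with Slbo activity, affecting which nuclei can be tracked. This should matter little in heterozygotes, although a ubiquitous nuclear marker would be safer in stronger mutants. The medium and illumination can themselves slow cells, particularly if insulin is inadequate, the pH drifts or laser power is high. However, two hours at two-minute intervals is a modest demand, and normally moving wild-type clusters would largely dismiss that concern.

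The additional comparisons cannot compensate for the genotype. Posterior follicle cells provide a baseline for movement, while dominant-negative Domeless blocks JAK/STAT signalling upstream of slbo and other targets. Both could give low velocities and make the assay look convincing without Slbo having been adequately removed.

Expect the slbo^1310/+ clusters to show about the same angular velocities as wild type, even though the movement requires Slbo. Reading that as Slbo independence would be a false negative. The student should use slbo^1310 homozygotes or slbo^1310 over a stronger allele such as slbo^e7b, keep heterozygous siblings as controls, and confirm reduced Slbo by staining. Those clusters should show reduced angular velocity, perhaps approaching the posterior follicle cell baseline.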